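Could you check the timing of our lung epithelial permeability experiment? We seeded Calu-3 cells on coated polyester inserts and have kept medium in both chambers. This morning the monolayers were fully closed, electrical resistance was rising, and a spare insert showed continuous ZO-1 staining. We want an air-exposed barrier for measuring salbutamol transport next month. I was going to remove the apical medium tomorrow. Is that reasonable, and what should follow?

Most people would air-lift once the monolayer closes, and that is the right choice here. Waiting longer matters in primary fetal alveolar cultures in small-molecule medium, where type II cells continue to accumulate after confluence and do so better submerged. Calu-3 is an established airway line with no such alveolar population to build, so go ahead tomorrow.

1. Aspirate the apical medium without touching the membrane.
2. Feed your usual medium from below every two to three days, watching for persistent leakage onto the surface.
3. Allow about two weeks in air, following resistance until it is stable. For each reading, add warm buffer apically, let it equilibrate, and remove it afterward. Subtract the blank insert's resistance and multiply by membrane area.
4. Confirm low passage of a paracellular marker such as Lucifer yellow.
5. Apply salbutamol apically and sample the lower chamber over time. Calculate apparent permeability as the amount transported per second divided by the product of membrane area and starting donor concentration.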